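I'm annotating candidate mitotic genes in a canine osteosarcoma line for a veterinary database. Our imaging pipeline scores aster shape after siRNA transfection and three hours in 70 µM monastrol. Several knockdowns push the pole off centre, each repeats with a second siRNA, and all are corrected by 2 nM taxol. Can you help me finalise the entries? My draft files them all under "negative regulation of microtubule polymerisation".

Change those entries to "affects spindle microtubule dynamics, direction undetermined". Your hits could include proteins that help build microtubules, whose removal can produce the same off-centre asters. Taxol correction does not separate the two classes, and a second siRNA only strengthens the case that you hit the intended gene.

Sort the hits by spindle regrowth. After an hour on ice, fix one sample immediately and others at intervals in warm medium. Calculate prometaphase spindle volumes from z-stacks, allowing for any polymer left at time zero. A knockdown that lags behind the control marks a likely assembly promoter.

Before giving any gene a directional label, test its purified product at 1 µM with tubulin and 1 mM GTP at 37 °C. Read turbidity at 340 nm, both below and above the tubulin concentration at which controls assemble, and inspect for filaments. Require agreement with regrowth.

Nobody knows how often aster shape misleads, as the evidence is sparse and inconsistent between labs. Comparing these results with your draft labels will check it for your line.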